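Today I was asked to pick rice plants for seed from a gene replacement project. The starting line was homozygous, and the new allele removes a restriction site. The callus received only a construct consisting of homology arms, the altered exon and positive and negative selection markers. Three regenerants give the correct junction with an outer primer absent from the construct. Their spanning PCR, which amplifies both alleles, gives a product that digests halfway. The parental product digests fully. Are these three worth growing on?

Yes, these are the candidates I want. Half digestion can be a poor guide when a nuclease drives replacement and the donor can assemble the junction itself. Full resistance is then useful because it probably marks strong, early cutting. But this callus received no nuclease, so there is no induced cutting to select for and no reason to expect both sites to disappear. One replaced allele should give just the pattern I see. I will self all three, genotype about twelve offspring each and confirm both ends as usual.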